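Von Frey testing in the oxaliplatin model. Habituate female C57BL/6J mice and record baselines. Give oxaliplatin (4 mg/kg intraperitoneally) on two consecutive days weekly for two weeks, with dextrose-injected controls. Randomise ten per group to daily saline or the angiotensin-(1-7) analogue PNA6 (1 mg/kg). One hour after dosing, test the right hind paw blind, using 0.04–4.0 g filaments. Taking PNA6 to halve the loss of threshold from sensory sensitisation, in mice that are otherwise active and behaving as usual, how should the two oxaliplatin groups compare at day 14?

Oxaliplatin on this schedule, a cumulative 16 mg/kg, should produce mechanical hypersensitivity that is well established by day 14. Saline-treated oxaliplatin mice should therefore withdraw from lighter filaments than they did at baseline, while the dextrose controls stay near their starting values. The neuropathy is bilateral, so testing only the right hind paw is adequate.

Because the readout is a movement, a compound that caused sedation or poor coordination could raise thresholds without relieving sensitisation, particularly one hour after dosing. To matter, however, the impairment would have to suppress a simple, brisk withdrawal, and a deficit that large would ordinarily show in posture, gait or activity. These mice are active and behaving normally, and an angiotensin-(1-7) analogue has no obvious sedative or muscle-relaxant action at this dose. Motor impairment is therefore an unlikely contributor.

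The filament range could also conceal a partial effect if both groups fell below its lower limit. Healthy mice typically have thresholds of roughly 1–1.5 g, depending on the method, and sensitised mice roughly 0.2–0.5 g. Both lie comfortably within 0.04–4.0 g, with filaments in between, so an intermediate threshold should be measurable.

At day 14, the PNA6 group should have higher withdrawal thresholds than the saline-treated oxaliplatin group, lying about halfway between that group and the dextrose controls. As a rough illustration, if controls remain at 1.2 g and oxaliplatin with saline lowers the threshold to 0.3 g, the PNA6 mice should be near 0.75 g. That difference would reasonably be read as partial relief of mechanical hypersensitivity, measured one hour after the daily dose.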